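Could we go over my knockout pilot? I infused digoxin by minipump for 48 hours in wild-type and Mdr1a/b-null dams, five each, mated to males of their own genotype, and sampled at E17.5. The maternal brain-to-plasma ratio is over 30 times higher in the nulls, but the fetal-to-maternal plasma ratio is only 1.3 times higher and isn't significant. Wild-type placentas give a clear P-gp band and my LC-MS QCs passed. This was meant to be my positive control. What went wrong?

Probably nothing went wrong technically. Your brain result shows that the knockout, dosing and assay all worked, but digoxin is a poor probe at the mouse placenta. P-gp sits between two syncytial layers, on the apical membrane of the fetal-side one, and gap junctions join their cytoplasms. A narrow, poorly membrane-permeable drug like digoxin probably slips through these and bypasses the pump. That route isn't proven, but a barely changed fetal ratio is what I'd expect at steady state.

I'd switch to paclitaxel, which is bulkier and more lipophilic and should give a several-fold difference. Keep your existing crosses and E17.5 sampling, infuse about 3 µg/h subcutaneously for 48 hours, and confirm a plateau with tail bleeds. Wild-type fetal levels will be low, so aim to quantify 0.2 ng/mL. Paclitaxel is highly protein bound, so measure maternal and fetal unbound fractions by equilibrium dialysis and compare unbound ratios.

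Three smaller things could have contributed:

- You measured fetal plasma, which is the cleaner placental readout but misses accumulation in tissues such as null fetal brain. Stored carcasses or heads may show more, though that includes the fetus's own P-gp.
- You compared different mothers. Null dams clear digoxin differently, and the ratio doesn't remove variation between litters. Look at the raw concentrations and the confidence interval.
- Tiny fetal blood samples are easily contaminated with maternal blood or amniotic fluid. Wide scatter between littermates would suggest this, and rinsing and blotting before bleeding helps.

If litters vary a lot, cross heterozygotes so that wild-type and null fetuses share one maternal circulation. Use six to eight litters, since only a quarter of fetuses will be each homozygous genotype, keep tails for genotyping, and compare within litters. For a quicker check, give paclitaxel at 5 to 10 mg/kg by slow intravenous injection and collect maternal plasma and individual whole fetuses at one hour, though this also reflects transfer rate and fetal tissue P-gp.

If you must keep digoxin, give 0.05 to 0.1 mg/kg intravenously, collect whole fetuses at four hours, and power for twofold at best. The knockout sets your ceiling, so a partial loss of P-gp function will be hard to see with digoxin.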